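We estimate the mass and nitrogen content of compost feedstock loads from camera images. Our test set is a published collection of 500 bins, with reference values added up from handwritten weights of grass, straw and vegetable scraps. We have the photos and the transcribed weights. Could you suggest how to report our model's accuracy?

Normally you would score straight against the published totals, but a few mistyped weights can inflate average error and widen agreement limits severalfold. Check the references before viewing predictions. Flag impossible loads, implausible component weights and sums that disagree with totals, then consult the photos. Correct only with independent evidence, recalculate mass and nitrogen, and exclude irreparable records while keeping real heavy loads. Report mean absolute error and Bland–Altman limits (mean difference ± 1.96 standard deviations of the differences) against both original and corrected values, saying how many bins were changed or excluded.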